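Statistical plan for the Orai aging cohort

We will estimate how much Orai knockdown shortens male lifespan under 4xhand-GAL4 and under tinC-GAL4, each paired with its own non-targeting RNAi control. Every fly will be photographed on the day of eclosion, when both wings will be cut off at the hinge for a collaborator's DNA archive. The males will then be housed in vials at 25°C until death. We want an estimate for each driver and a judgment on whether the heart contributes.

Lifespan deficits from Orai knockdown with 4xhand-GAL4 are inflated when males keep their wings, because many have blistered or torn wings and carrying them causes much of the early death. In this cohort, all four groups lose their wings on the first day. Wing-dependent deaths are therefore absent whichever tissue causes the damage, and the survival data will be analyzed in the usual way.

1. We will establish three independent cohorts, each with 20–30 males per group and no more than ten per vial. Age will be counted from the day of eclosion.

2. Every three days, we will record deaths and move survivors to fresh food. Each fly's record will give its driver, RNAi line, cohort, vial and age at death. A fly that escapes will be censored at the last age at which it was seen alive.

3. We will draw Kaplan–Meier curves for the four groups and tabulate median lifespan, number of deaths and number censored, both by cohort and overall.

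4. The primary estimate for each driver will be the median lifespan of its control minus that of its knockdown. We will give the three cohort estimates alongside the pooled value, so that readers can see how well they agree.

5. We will compare each knockdown with its own control by a log-rank test stratified by cohort. The two tests will be Holm-adjusted to an overall significance level of 0.05.

6. We will interpret the two drivers together, as the design intends. Shorter life under both will be taken as support for a cardiac contribution, while a deficit under only one will be reported as a result for that driver.

The main figure will show the four curves, and the abstract will quote the two differences in median lifespan as measured, each with its adjusted P value.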